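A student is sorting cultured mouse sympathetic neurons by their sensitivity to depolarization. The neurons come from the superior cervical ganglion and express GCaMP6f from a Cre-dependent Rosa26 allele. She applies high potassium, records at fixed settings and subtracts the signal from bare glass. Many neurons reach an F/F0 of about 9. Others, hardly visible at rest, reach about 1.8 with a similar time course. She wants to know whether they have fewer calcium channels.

**1. Most people would begin by comparing the ratios and concluding that less calcium enters the second group. Why is that unsafe?**

It assumes that the baseline is almost entirely indicator light. GCaMP6f is dim at rest, and subtracting bare glass does not remove a neuron's autofluorescence. Writing G for resting indicator signal, A for autofluorescence and R for the true fold change gives:

Measured ratio = 1 + (R − 1) × G/(G + A).

With R = 9 and only a tenth of the baseline coming from GCaMP, the result is 1.8. Identical calcium signals could thus produce both groups. A Rosa26 reporter does not guarantee even expression, so weak expression should be her first suspicion.

**2. How can she distinguish this from a physiological difference?**

She should first graph peak ratio against background-subtracted resting fluorescence, then compare time to peak, half-width, noise and bleaching. Small ratios confined to faint, noisy, bleaching neurons with normal kinetics point toward scarce indicator. In bright neurons, small ratios would suggest raised resting calcium. Matching baselines or changed kinetics would justify investigating physiology.

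Next she should immunostain for GFP to assess expression and for tyrosine hydroxylase to confirm identity. Reporter-negative neurons imaged the same way will provide an estimate of A. An ionomycin F0/Fmax measurement cannot replace these controls, because autofluorescence distorts that too.

**3. What should she report, and how confident can she be?**

She should divide the neurons by basal brightness and give each group's number, amplitude and kinetics, describing the difference as consistent with unequal expression. She should neither pool amplitudes nor infer channel numbers. The pattern has only modest support, from chromaffin cells, and autofluorescence remains a proposed explanation, so her own controls must carry the argument. Before further experiments, she should examine labeling in several animals and choose a driver that marks her neurons evenly.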